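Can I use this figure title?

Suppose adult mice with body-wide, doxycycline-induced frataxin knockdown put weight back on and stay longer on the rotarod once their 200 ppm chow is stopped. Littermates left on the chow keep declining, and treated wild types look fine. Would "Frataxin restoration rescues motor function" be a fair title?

**Best answer:** That title would credit a protein that may barely have returned. Such mice can improve while brain, heart and muscle remain severely deficient, and your controls cannot separate ending knockdown from ending drug exposure. Labs differ in what they find, so blot each affected tissue at the first improvement, beside continued-knockdown and wild-type samples. Then compare withdrawal with an shRNA-resistant frataxin transgene given during continued doxycycline, using empty-vector controls. Recovery there shows that the protein is enough. For the present figure, write "Motor function improves after doxycycline withdrawal."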